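Fish sightings thin out far from a survey line, so it is tempting to conclude that distant fish are being missed. Yet total biomass can stay level with distance. Spotters probably lump faraway schools together while listing nearby ones separately, and correcting for the supposed misses then inflates the stock estimate.

Sanitizer tests offer another trap. Viruses that infect bacteria are counted by the clear spots they make in a bacterial lawn. Polymeric biguanide can gather intact viruses into clumps, each making one spot, and so appears to destroy more than it does.

One grouping is perceptual and the other physical, but both change a tally without a matching change in abundance.

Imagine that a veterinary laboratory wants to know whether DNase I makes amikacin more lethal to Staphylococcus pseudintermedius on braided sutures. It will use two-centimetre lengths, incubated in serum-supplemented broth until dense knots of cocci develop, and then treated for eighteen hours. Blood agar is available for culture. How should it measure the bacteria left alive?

Notice that the treatment may repackage the population being measured, and smaller packages mean more entries for the same contents. Each knot gives one colony, as each patch gives one sighting and each viral clump one spot. But where the sanitizer joins, the enzyme would divide, so killing would be understated and a helpful treatment perhaps abandoned. That probably happens with Staphylococcus aureus even after homogenization. On these sutures, we can only suspect it.

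The laboratory must distinguish dispersal from death before reading equal or greater counts as failure. It needs four arms: vehicle, DNase, amikacin and both. It should count shed cells as well as attached ones, see whether DNase alone raises the total, and inspect the suspensions going onto the agar. If clump sizes differ, it should wash out the amikacin and gently sonicate half of every sample, at a setting that spares dispersed cells, until counts stop climbing. Killing can be compared when microscopy confirms similar particles in all four arms.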